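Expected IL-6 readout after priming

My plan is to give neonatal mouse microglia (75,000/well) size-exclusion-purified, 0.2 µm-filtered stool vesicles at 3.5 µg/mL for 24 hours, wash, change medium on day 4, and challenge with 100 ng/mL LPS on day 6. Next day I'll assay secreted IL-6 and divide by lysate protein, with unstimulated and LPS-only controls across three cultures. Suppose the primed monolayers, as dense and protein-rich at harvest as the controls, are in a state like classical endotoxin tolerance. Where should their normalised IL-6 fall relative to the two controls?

If this gave a misleading answer with both controls looking fine, I would look first at carryover, because neither control ever sees vesicles. Material that survives the wash could sustain IL-6 secretion after day 4, adding to the challenge response and hiding tolerance. To erase the difference, though, that secretion would have to replace much of the response to 100 ng/mL LPS. After a wash, a medium change and five days of rest, that is unlikely in tolerant cells. A primed well left unchallenged would measure it directly.

The denominator could also mislead, since priming might change cell number or size and so shift IL-6 per unit protein. Your monolayers match in density and protein at harvest, so that doesn't apply here.

I would expect the primed cells' normalised IL-6 to fall clearly below the LPS-only control and above the unstimulated control, approaching the latter if tolerance is deep. IL-6 is a classically tolerised gene, and dampened TLR4 signalling and repressive chromatin changes usually blunt its induction without abolishing it. With equal protein, the raw concentrations should show the same order.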